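A worm biologist would naturally assume that the brightest spots in a nematode fed fluorescent fatty acid are gut granules, as they are in ordinary late larvae. In newly dormant daf-2 mutants, however, they are mostly lipid droplets, possibly because these larvae stockpile fat.

Similarly, the synapsin promoter is supposed to confine a delivered gene to neurons. Yet in the newborn gerbil's inner ear it can also switch the gene on in most inner hair cells, perhaps because the local dose is high.

In both cases, a label trusted in one setting picks out something else in another.

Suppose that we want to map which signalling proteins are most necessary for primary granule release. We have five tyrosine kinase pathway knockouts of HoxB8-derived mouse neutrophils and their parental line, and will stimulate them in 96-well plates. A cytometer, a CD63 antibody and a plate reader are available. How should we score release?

The handy choice, surface CD63, identifies a compartment by a single label, and a label reports everything that carries it.

| Label | Assumed source | Other source |
|---|---|---|
| Bright dye | Gut granules | Lipid droplets |
| Promoter activity | Neurons | Hair cells |
| Surface CD63 | Primary granules | Other vesicles |

If those vesicles keep reaching the surface, an essential protein will look partly dispensable. Indeed, about half the CD63 signal can remain when release of the granule enzyme myeloperoxidase (MPO) is fully blocked, probably for this reason. The evidence is thin and the gap varies by pathway, so no correction factor applies. Separately, kinase pathway knockouts can lower resting CD63, which neither analogy predicts.

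Give every line its own unstimulated and stimulated wells. Chill and spin, measure supernatant MPO by ELISA, starting near 1:30 to 1:50, and stain the pellets for CD63 and viability. Subtract each line's own baseline, then rank on MPO inhibition over at least three independent experiments.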